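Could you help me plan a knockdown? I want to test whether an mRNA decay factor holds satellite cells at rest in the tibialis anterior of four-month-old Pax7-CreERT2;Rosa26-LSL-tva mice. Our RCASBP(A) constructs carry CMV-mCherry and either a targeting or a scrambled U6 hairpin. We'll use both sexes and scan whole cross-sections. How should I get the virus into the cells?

Notice that the conditions giving the best delivery are the ones your question forbids. When that happens, chasing efficiency yields many treated cells that can no longer tell you anything. A modest yield under the right conditions is worth more, provided you can identify the treated cells.

With RCAS, the temptation is to damage the muscle so that satellite cells divide. They would then activate whichever hairpin they received, masking your factor's contribution. And mCherry already lets you pick out a minority.

Use the tail vein and don't touch the leg. Despite its taste for dividing cells, concentrated RCAS given repeatedly can transduce enough satellite cells this way to read a knockdown. Perhaps that is because avian retroviruses don't rely strictly on mitosis. Give three daily injections, beginning three days after tamoxifen, then wait three weeks and fix immediately at harvest.

With the scrambled hairpin, expect more than 95% of red single cells to have Pax7 and fewer than 5% to have MyoD. Escape from quiescence should raise MyoD and the number of red fibers per red single cell.

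The method has a mixed record across labs and no established titer. Before committing the cohort, check what proportion of Pax7+ cells your stock labels, with TVA-free animals for background and EdU during the injections.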